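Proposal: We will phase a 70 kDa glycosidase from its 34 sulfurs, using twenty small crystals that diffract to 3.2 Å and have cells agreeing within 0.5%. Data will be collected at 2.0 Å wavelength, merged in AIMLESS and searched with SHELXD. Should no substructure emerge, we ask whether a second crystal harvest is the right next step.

Review: Non-isomorphism is the customary fear, but cells this close give little reason for it. My concern is that the wanted quantity is a tiny difference between large measurements, each of which has been corrected. Averaging shrinks random noise, but a systematic error left by the correction can survive any number of repeats. Here the Bijvoet differences are about 1%, and residual scaling error is probably enough to hide them. The applicants could therefore replace crystals that already hold the answer.

In weak sulfur SAD, the merging program can decide whether sites are found. Before harvesting again, give all twenty unmerged, consistently indexed data sets to phenix.scale_and_merge, with Friedel mates separate. It scales locally and weights data sets to preserve anomalous differences. Then rerun SHELXD for up to 10,000 trials. Only if the signal stays weak should long, low-dose sweeps be added, aiming roughly for an anomalous multiplicity of 250 and an overall I/σ above 120.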